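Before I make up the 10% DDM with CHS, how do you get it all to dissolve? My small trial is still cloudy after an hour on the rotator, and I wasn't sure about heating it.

Sonication is usually what it needs. CHS dissolves slowly, so cloudiness after an hour of rotating is normal, and gentle warmth is fine. For 50 mL of 10% DDM with 1% CHS:

1. Dissolve 5 g of DDM completely in about 40 mL of buffer, allowing for a final 200 mM Tris at pH 8.
2. Add 0.5 g of CHS Tris salt. Check the bottle, because the free acid is much harder to dissolve.
3. Probe sonicate in pulses until translucent, usually several minutes, keeping the tip submerged to avoid foam. Let it get warm, but pause if it becomes hot.
4. Make up to 50 mL and rotate at room temperature until clear, overnight if needed.
5. Filter and store in aliquots at −20 °C.

Without a probe, use a sonicating bath at 30 to 40 °C and allow longer. Try this on your trial first, and if it stays cloudy, check that the pH is still near 8.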